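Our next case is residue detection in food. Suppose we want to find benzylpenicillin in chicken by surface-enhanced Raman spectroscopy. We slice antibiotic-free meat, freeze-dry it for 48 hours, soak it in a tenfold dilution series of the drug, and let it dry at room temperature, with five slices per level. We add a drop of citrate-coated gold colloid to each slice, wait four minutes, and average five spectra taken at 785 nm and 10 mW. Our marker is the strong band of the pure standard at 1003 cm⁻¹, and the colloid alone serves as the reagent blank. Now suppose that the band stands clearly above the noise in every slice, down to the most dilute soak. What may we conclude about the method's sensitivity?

We must first ask what else could give that band. In benzylpenicillin it comes from the breathing vibration of a monosubstituted benzene ring. Phenylalanine has the same ring and scatters at essentially the same position, and dried chicken is mostly protein, so it contains vastly more phenylalanine than trace drug. Our colloid blank contains no meat and cannot reveal this background. We would expect the band even with no penicillin present. We need slices soaked in drug-free solvent and treated identically, and then a signal that rises above theirs with dose, preferably at a band the meat lacks. Until then, we can conclude nothing about the method's sensitivity.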